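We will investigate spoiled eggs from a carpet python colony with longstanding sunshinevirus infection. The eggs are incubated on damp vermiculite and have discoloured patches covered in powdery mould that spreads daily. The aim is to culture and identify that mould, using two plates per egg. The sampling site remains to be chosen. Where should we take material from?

The obvious site is the damaged patch, and choosing by damage can mislead when a lesion no longer holds a recoverable agent. In pythons with chronic sunshinevirus, for example, the injured brain cultures poorly, possibly because the injury is partly immune-mediated, so selected swabs and pooled liver and kidney are used.

That problem requires a gap between what we see and what we hope to grow. Here there is none. The powder is the organism itself, and its daily spread shows that it is alive. Sample it directly.

1. Lift material from the advancing edge of a patch with a sterile needle.
2. Inoculate two plates of Sabouraud agar.
3. Incubate at 25 to 30 °C and identify the growth.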